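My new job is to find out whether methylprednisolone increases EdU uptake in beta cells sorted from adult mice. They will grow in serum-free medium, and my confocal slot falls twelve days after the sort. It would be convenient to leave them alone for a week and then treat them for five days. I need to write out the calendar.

Purified adult rat beta cells in serum-free culture stay alive but no longer proliferate in response to methylprednisolone first added on day 6. Starting by day 3 raises their DNA synthesis, and continuous early dosing sustains it for two weeks. I don't know whether mouse cells share that deadline, so a blank result after a week's rest couldn't tell me that the steroid is inactive. I'll begin 1 µM steroid and vehicle on day 1, renew every 72 hours, and give 10 µM EdU on days 9–12 for my slot.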